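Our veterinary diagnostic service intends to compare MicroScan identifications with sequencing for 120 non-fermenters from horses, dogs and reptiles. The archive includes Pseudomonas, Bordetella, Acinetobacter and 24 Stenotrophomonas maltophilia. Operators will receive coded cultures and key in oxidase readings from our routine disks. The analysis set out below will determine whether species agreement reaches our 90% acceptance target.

Reagent verification will precede scoring. Certain oxidase products give positives with S. maltophilia despite passing routine controls, and such an entry can redirect MicroScan to another non-fermenter. With this species making up a fifth of our archive, a sound panel could miss the target.

The disks and another manufacturer's product will be applied to twelve independent, confirmed S. maltophilia, plus Pseudomonas aeruginosa and Escherichia coli. Paired tests will share an overnight blood agar plate and follow their own labeled timings. The product giving fewer S. maltophilia positives with correct controls will govern disputed entries.

Should the disks give unexpected positives yet remain in use, every disk-positive culture will be cross-checked while still coded. Concordant positives will be kept, and sequencing will never dictate an entry.

Misidentified isolates will receive the second oxidase test before any new panel. We will recompute their biotypes with identical wells, attributing recovery at 85% probability or above to oxidase. The report will list products, lots, and initial and revised agreement. Because this approach rests on little evidence, it will include our between-product disagreement rate.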